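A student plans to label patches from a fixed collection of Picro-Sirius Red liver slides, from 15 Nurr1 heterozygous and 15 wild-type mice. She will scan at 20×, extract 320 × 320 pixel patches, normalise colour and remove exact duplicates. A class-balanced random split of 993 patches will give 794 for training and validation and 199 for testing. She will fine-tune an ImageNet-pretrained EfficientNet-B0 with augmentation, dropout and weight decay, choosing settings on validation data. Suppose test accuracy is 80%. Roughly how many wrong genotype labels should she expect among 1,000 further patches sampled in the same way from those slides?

An accuracy of 80% corresponds to about 40 errors among the 199 test patches. Whether that rate carries over depends on whether the further patches come from the same population as the test set.

The main concern is that a random patch split puts tissue from the same mice in both training and testing. The network could then recognise a slide's staining or texture and infer genotype from its identity, even after colour normalisation. That could greatly inflate accuracy as an estimate for new mice. Here, however, the further patches come from those same slides, so any such cues remain equally available. Partial overlap with training patches should also occur at a similar rate under the same sampling. Since settings were chosen on validation data, the test set remains a fair guide to this task.

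She should expect about 200 wrong labels among the 1,000 patches. Combining the uncertainty of the small test set, a standard error of about 2.8 percentage points, with sampling variation in the new batch gives a rough 95% range of 140 to 260. This estimate applies to the existing slide collection and does not establish performance on new animals.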